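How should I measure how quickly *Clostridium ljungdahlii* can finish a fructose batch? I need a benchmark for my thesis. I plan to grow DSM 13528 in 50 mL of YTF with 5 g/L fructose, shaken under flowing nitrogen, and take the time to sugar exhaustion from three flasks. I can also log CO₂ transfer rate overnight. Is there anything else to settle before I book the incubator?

A benchmark taken straight from plain YTF would be about twice as long as the organism needs. That medium supplies too little available iron, so the CO₂ transfer rate levels off while fructose remains. Your three flasks would agree, the pH would fall and the sugar would eventually disappear, making the slow batch look perfectly normal.

Add 8 mg/L ammonium iron(II) sulfate hexahydrate, which gives 20 µM iron(II) and comes to 0.4 mg per 50 mL. For your strain and flasks, at 37°C without pH control, this removes the plateau. Use the whole dose, since 5 or 10 µM only shortens it.

Check your ingredient lots on the first run. Inoculate two supplemented and two plain flasks from one actively growing preculture, log CO₂, and sample OD, pH and fructose regularly until all four finish. Expect a longer exponential rise and an earlier finish with iron. A brief early dip is normal even when iron is sufficient.

Book four positions, and report the supplemented batch time as your benchmark, with the iron addition stated.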